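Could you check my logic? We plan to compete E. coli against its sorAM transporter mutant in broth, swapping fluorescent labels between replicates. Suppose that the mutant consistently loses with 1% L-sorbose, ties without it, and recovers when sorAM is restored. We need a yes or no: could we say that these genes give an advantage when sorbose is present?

Label cost is the first thing most people would query, but your swap covers it.

You are disabling one path to a nutrient and reading only growth, so a parallel path could soften the effect. That may well happen: sorAM mutants can still grow on sorbose, probably using other phosphotransferase systems. To value the whole pathway, you would delete the reductase gene sorE and measure sugar sensitivity separately.

But a bypass misleads by shrinking a difference, and you ask only whether one exists. A sorbose-dependent defeat, reversed by restoring the genes, shows that they help despite whatever else imports the sugar. Run the competition as planned and, given that outcome, report that sorAM confers an advantage in sorbose broth.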